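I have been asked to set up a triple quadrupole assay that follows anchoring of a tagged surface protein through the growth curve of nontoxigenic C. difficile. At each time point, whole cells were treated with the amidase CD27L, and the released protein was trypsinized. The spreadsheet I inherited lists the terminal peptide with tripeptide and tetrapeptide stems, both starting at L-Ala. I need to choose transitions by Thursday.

I will only see what I target, and this spreadsheet trusts the enzyme's annotation. Whole-cell CD27L digests can yield stems starting at D-Glu, making each prediction 71.037 Da too heavy. Worse, trimmed tetrapeptide would match my "tripeptide" precursor exactly, at +372.164 Da.

I'll add the alanine-free form (+301.127 Da) and collect product-ion scans first. Losses of 129.043 Da with Ala retained and of 89.048 Da would put Glu first and Ala last, whereas 71.037 and 200.080 Da would indicate untrimmed tripeptide. I'll fix transitions once several ions agree and the protein's residues cannot explain them.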